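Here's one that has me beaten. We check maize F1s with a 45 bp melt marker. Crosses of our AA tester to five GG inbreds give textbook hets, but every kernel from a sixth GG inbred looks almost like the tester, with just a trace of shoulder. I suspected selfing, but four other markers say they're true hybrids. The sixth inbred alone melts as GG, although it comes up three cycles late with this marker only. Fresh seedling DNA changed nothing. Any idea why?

My bet is a SNP or small indel under one primer in the sixth inbred. Alone, its G allele amplifies late but still melts as GG. In the F1, the tester's perfectly matched allele outcompetes it. Three cycles is roughly an eightfold handicap, leaving just your trace of heteroduplex shoulder.

- To confirm it, sequence that inbred using primers outside the amplicon. Check the whole of both primer sites, since even a 5' mismatch can sometimes weaken annealing enough. For a quick check, a 1:1 mix with tester DNA should mimic the F1, while another GG inbred mixed likewise should give a proper het.
- To fix it, move the affected primer or use a degenerate base at the mismatch, then retest the parents and F1. Annealing 3 to 5 °C lower may help meanwhile.

Your other four markers already establish hybridity, so you can simply use those for this cross.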